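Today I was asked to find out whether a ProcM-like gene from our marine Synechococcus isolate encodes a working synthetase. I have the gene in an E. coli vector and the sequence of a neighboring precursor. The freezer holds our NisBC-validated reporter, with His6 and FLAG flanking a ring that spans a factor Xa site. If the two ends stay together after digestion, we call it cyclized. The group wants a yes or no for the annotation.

The usual move would be to graft the neighbor's leader onto our existing core, but a negative result would not tell me whether the enzyme is inactive or just rejects our tags. They are substrate too. ProcM itself accepts many natural cores yet can fail on a FLAG-bearing one that NisBC cyclizes, and our FLAG puts a cluster of charges right against the ring.

So I will build a His6 and HA reporter first, since HA is closer to neutral, and carry FLAG along for comparison. I cannot assume that this homolog shares ProcM's preference, and there is no known charge cutoff to design around.

For each, I will capture one tag, detect the other, and take 100 times digested over mock-digested signal. Leaving out the enzyme and changing each ring residue to alanine will set my baseline.

If both reporters sit at baseline, I will coexpress the natural precursor, look for losses of 18 Da, and fragment the product to locate rings. I will not write "inactive" on the strength of a FLAG construct.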